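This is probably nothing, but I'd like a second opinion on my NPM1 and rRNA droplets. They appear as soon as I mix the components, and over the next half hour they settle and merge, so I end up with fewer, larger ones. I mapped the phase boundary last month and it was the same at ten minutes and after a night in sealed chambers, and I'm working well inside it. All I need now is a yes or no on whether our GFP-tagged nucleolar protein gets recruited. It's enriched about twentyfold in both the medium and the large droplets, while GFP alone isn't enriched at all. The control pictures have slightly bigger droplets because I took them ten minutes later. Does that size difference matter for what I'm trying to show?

No, the size difference doesn't matter here, and your answer is yes, the protein is recruited. Droplets normally settle and merge, so slightly bigger ones ten minutes later are just what you would expect. Merging redistributes the dense phase into fewer droplets without appreciably changing its composition, and your unchanged phase boundary supports that.

Your own data also address the concern directly. Enrichment is about twentyfold in both medium and large droplets, so it doesn't depend on size over that range. Size mainly affects the measurement when droplets approach the resolution limit and blur makes them look dimmer. If anything, bigger control droplets would make any enrichment of GFP alone easier to see, and you saw none.

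You can use the images you have. Show similarly sized droplets with matched display settings, give the enrichment for both the fusion and GFP alone, and note the imaging times in the legend.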